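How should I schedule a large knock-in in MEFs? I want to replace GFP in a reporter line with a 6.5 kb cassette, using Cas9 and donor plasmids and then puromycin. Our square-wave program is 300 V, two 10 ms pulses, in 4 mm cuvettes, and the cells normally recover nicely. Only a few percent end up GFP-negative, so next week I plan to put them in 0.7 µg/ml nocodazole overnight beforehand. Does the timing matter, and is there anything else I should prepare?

Timing matters, but voltage matters more. A program that suits untreated MEFs can kill most of them after a night in nocodazole. If you pretreat, turn it down to 250 V, where you can hope to keep about four fifths alive.

Add the drug 15 hours before harvest. Stretching to 18 hours tends to hurt survival, and 12 hours can leave fewer cells after selection. Suspend about two million cells in 250 µl of Opti-MEM with 20 µg of plasmid. Large plasmids are better tolerated when clean and concentrated, so use ethanol-washed DNA at about 2 µg/µl. Give your two 10 ms pulses 10 seconds apart.

On the first attempt, run arrested cells at 225, 250 and 300 V, and seed the same number of arrested cells without pulsing. Next-day survival is the live count in each pulsed sample divided by the live count in that control. Keep whichever setting produces the most live transfected cells.

That said, I would consider dropping the overnight step, because it improves knock-in only slightly. Putting nocodazole straight into the cuvette can raise apparent knock-in roughly fourfold. Take untreated cells and include 7 µl of 2.5 mg/ml stock in the 250 µl, giving 70 µg/ml and about 3% DMSO. Yes, that is 100 times your culture dose, and you should not count on a benefit at 40 µg/ml or less. Use your normal 300 V program, plate into drug-free medium, and change it after 15–18 hours.

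Results differ from lab to lab, and this advice rests on a single reporter line, with endogenous loci and Cas9 ribonucleoproteins untested. Run a DMSO-only cuvette alongside before committing your cells.

Finally, wait about ten days to score, and confirm both junctions by PCR and sequencing. Large deletions also make cells GFP-negative, and puromycin resistance does not prove that your cassette landed on target.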